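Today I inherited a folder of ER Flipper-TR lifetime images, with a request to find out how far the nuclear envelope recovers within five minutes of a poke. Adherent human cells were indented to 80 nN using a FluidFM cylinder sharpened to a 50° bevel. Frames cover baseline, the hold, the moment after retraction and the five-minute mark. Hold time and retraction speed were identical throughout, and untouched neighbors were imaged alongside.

Can I count retraction as the end of loading? That goes wrong when a pyramidal tip leaves a deeply indented nucleus, because its exit seems to stress the membranes afresh and envelope and ER lifetimes go up again. These cells were poked with a sharpened cylinder, though. With that shape, lifetime should hold steady or drop a little on removal, so the ordinary recovery analysis is appropriate.

I'll outline the envelope apart from the ER and contact site, then take the long lifetime from a two-exponential reconvolution with the short component fixed within each image. Subtracting each cell's baseline from its last hold value gives the response to loading. Subtracting the same baseline from its five-minute value gives what remains. The drop between those two is the recovery I've been asked for, and the untouched neighbors will tell me how much to allow for drift.

I'll plot all four stages per cell and report the mean recovery with its uncertainty, describing lifetime as a lipid-packing proxy for tension. The existing recordings are enough to get started.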